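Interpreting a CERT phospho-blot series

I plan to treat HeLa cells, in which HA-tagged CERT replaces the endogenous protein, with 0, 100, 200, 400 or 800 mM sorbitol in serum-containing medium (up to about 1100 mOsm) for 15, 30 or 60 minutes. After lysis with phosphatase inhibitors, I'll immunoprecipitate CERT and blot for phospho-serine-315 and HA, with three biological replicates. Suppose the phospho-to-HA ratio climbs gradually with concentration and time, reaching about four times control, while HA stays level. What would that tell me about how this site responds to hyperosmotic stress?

Sorbitol crosses membranes poorly, so it draws water from cells and triggers osmotic signalling within minutes. Immunoprecipitating CERT and dividing the phospho-serine-315 signal by HA then measures relative phosphorylation per molecule, independent of recovery.

An hour at about 1100 mOsm is harsh, so could the rise be a by-product of dying cells? That would require the signal to be concentrated in the most severe conditions. Yours builds gradually through lower concentrations and shorter exposures, which HeLa cells generally tolerate, and 15 to 30 minutes leaves little time for death to develop. Cells that had lost membrane integrity would also lose ATP and leak soluble proteins such as CERT, which fits poorly with rising phosphorylation and steady HA. Even if some cells were injured at 800 mM for 60 minutes, dropping that point would leave the trend intact.

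The result would tell you that serine 315 phosphorylation responds to hyperosmotic stress in a graded way, increasing with both strength and duration, with no sign of a sharp threshold in the cell population. Because HA stays level, the increase reflects a larger phosphorylated fraction of CERT, reaching about four times the resting fraction. That is a relative change, so it does not give the percentage of molecules modified, and it could come from more kinase activity, less phosphatase activity or both. Consistent across three replicates, it is good evidence of a stress-regulated site.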